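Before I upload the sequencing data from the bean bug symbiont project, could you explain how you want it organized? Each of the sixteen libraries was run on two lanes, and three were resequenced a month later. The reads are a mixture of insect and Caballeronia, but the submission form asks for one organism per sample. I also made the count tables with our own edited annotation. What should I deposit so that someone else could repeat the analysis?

Organize it as sixteen samples, one per library, with every sequencing run attached to its original sample. Assuming this is RNA-seq, submit through GEO, which takes the count tables and passes the reads to SRA.

For the organism, use the one you set out to measure, such as your Caballeronia strain, and name Riptortus pedestris as the host. State in each description that the reads contain both. If you analyzed both partners, ask the curator to list both, which GEO supports.

I would deposit the following:

- Upload untrimmed, demultiplexed FASTQ files with MD5 checksums, keeping both insect and bacterial reads so that others can redo the separation.
- Keep lanes and resequencing as separate runs so that batch effects can be checked. That makes 35 runs if the three repeats used one lane each. If you made fresh libraries for those, give them new library IDs under the same biological sample.
- Include a sheet with one row per run, giving filenames, sample, library, condition, biological replicate, lane and date.
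- Provide raw gene counts and any normalized tables, with column names matching the sample names. Say how runs were combined and whether resequencing supplemented or replaced the originals.
- Supply the exact edited GFF or GTF, a short list of changes, and the versioned accessions of both genomes. Add the FASTA if you changed the sequence or used an unpublished assembly.
- Archive the scripts on Zenodo for a DOI, including software versions, strandedness, and how you handled multimapping and host reads. Describe the library kit and rRNA depletion in the protocol fields.

The annotation matters most among the supporting files, because nobody can recreate your counts from the public version. Before uploading, rebuild the counts for one resequenced sample using only the files you plan to deposit, which should expose anything missing. You can keep the record private until publication and give reviewers an access token.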